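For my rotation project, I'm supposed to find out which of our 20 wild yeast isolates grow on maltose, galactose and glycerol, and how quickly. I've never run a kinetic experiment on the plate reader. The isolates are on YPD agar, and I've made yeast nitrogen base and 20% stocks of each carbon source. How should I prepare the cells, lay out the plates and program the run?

Run one 96-well plate per carbon source, or, to save reader time, fit all 20 isolates on four carbon sources in one plate and repeat it three times from separate colonies. I'd do the latter, with glucose as the positive control.

- Make 6.7 g/L YNB with 2% glucose, maltose or galactose, or 3% glycerol. Check that your YNB includes ammonium sulfate. If not, use 1.7 g/L YNB and add 5 g/L ammonium sulfate.
- Grow each isolate overnight in YNB glucose at 30 °C. Wash twice in sterile water to remove sugar, and adjust to OD600 1.0.
- Add 10 µL of cells to 140 µL of medium. Use the 16 spare wells for blanks, and shuffle positions between repeats.
- Inoculate a separate no-carbon plate and read it at the start and end, since stored reserves allow a little growth.
- Use a clear, gas-permeable seal, because growth on glycerol needs oxygen. Read OD600 every 15 minutes at 30 °C with continuous shaking for 72 hours.

Subtract the blanks, then report lag, maximum OD and growth rate, which is the steepest sustained slope of ln(OD) against time. Wild isolates often clump, so inspect wells with jagged curves. If your reader's shaking piles cells into mounds, try 200 µL unshaken at the same cell density so they settle as an even lawn. Check those rates against shaken flasks, since oxygen may run short, especially on glycerol. Before calling an isolate negative, give it a week in a shaken tube or on agar with that carbon source, as some adapt slowly.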